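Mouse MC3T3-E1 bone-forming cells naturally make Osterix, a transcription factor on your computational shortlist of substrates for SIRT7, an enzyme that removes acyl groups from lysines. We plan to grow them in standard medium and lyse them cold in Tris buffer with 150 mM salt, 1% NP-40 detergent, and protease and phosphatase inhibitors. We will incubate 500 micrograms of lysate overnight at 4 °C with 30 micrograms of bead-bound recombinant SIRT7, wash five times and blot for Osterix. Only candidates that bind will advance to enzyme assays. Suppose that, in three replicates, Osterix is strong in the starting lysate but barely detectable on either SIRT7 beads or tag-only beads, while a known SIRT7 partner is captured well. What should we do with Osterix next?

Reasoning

Strong Osterix in the input rules out poor extraction or a failed antibody, and good capture of the known partner suggests that your SIRT7 is folded and accessible. That control shows the beads can retain a stable partner, though, and a substrate may only need to bind briefly.

The amount of bait sets what you could catch. Thirty micrograms of a roughly 45 kilodalton protein is about 0.7 nanomoles, or around one micromolar if your volume is half a milliliter to a milliliter. That should far exceed Osterix, so capacity is no concern. But a respectable substrate with a dissociation constant of ten micromolar would be only about ten percent bound. Complexes that weak usually separate within seconds, while five washes take minutes, so you could lose nearly all of it.

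It also matters how much Osterix carries the acyl group that SIRT7 would recognize. Most acylated lysines are modified on only a few percent of molecules or fewer. Your cells grow with their deacylases active, and protease and phosphatase inhibitors do nothing to stop those enzymes after lysis. Cold and diluted NAD will slow the sirtuins, but zinc-dependent deacetylases need no NAD, and even at a tenfold lower rate, sixteen hours equals more than an hour and a half in the warm. If one percent remains acylated and a tenth of that binds, you have a thousandth of the input before washing. A true substrate could therefore give exactly the blot you describe.

Keep Osterix on the list and advance it to an enzyme assay despite your binding rule. I am quite sure this pull-down cannot exclude it, although whether it is a substrate remains open. Purify it from cells treated and lysed with nicotinamide and trichostatin A, confirming that it is acylated once the inhibitors are washed away. Then look for NAD-dependent loss of that acylation, with catalytically inactive SIRT7 as the comparison.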